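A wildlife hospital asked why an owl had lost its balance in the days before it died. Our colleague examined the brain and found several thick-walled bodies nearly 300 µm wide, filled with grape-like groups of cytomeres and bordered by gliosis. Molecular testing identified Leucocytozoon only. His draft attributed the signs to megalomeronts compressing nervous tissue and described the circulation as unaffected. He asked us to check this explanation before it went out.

Reading a large, walled body with cytomeres as a megalomeront is customary, but a vessel plugged with ordinary meronts has the same features. The draft may therefore declare the circulation unaffected while describing blocked vessels. The grape-like contents make this worth resolving first.

He should order alpha-smooth muscle actin immunostaining and matching H&E at several levels. After confirming that normal brain vessels label, he should inspect each wall for positive smooth muscle or pericytes. He should then trace the structure, looking for host cells lining it, blood cells inside an unruptured wall, and outgrowths joining nearby capillaries.

Agreement between the stain and those features supports intravascular meront clusters. The report should then describe any occlusion and the gliosis, and raise impaired blood flow as a possible contributor. A single swollen host cell with a greatly enlarged nucleus would support his original staging. With neither, the stage stays undetermined.

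Such clusters have rarely been documented, so he should check for adjacent ischemic injury and exclude other causes before linking them to the signs.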